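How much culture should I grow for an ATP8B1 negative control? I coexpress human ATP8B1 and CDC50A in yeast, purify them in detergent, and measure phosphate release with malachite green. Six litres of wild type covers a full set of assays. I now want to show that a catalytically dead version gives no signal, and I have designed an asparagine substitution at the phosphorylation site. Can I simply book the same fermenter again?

Hold the booking until you have a pilot yield. Replacing that aspartate can deplete both subunits, as D560N does in Drs2p–Cdc50p. That is qualitative evidence from a different flippase, so yours may behave normally. If it does suffer, though, you also lose any contaminants bound to it, which makes missing phosphate release ambiguous.

My first choice would be the glutamate-to-glutamine substitution in the actuator domain's dephosphorylation motif. The Drs2p version, E342Q, is inactive yet comes off the column with its partner in normal amounts. It should still be phosphorylated, which is fine for your purpose.

Grow both mutants alongside wild type and probe equal membrane protein for ATP8B1 and CDC50A. If both are already scarce, adjusting the purification won't help. Next, run eluates representing equal culture volumes beside serially diluted wild type. Your required volume is six litres multiplied by wild-type yield per litre, divided by mutant yield per litre. Switch mutants if that is unmanageable.

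Accept the control when both subunits match wild type, background per eluate volume is similar, and activating lipid adds no activity.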